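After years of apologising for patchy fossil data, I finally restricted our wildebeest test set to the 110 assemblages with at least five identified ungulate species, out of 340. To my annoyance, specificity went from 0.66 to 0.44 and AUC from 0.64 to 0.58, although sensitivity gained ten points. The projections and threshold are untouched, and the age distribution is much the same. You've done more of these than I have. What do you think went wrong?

Probably nothing went wrong. Sensitivity rising while specificity falls means the retained sites score higher with or without wildebeest. Most likely, your filter removed species-poor assemblages from places predicted unsuitable, perhaps desert or forest, taking away easy correct absences along with some missed presences. Map the kept and dropped sites and compare their suitability to confirm it.

Five ungulates also doesn't guarantee a true absence, so check the false positives for small samples or indeterminate alcelaphines, and apply any resulting exclusion rule to all sites.

Losing easy absences can lower AUC too, though that drop alone could be noise, since 110 assemblages give an interval of roughly 0.1 either way. I'd report both sets with prevalence and bootstrap intervals, plus cutoffs of three and seven, excluding wildebeest from the count. Use the cutoffs to check that any ranking of models holds, without expecting better scores. If you have specimen counts, try filtering on those instead, because richness reflects habitat as well as sampling.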